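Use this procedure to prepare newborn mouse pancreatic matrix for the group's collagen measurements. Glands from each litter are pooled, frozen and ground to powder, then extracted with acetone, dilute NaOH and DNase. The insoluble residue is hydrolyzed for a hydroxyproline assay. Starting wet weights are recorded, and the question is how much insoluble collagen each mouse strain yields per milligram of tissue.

Newborn pancreas needs a short EDC crosslink before cell removal when the scaffold must retain its shape, because its weak matrix otherwise collapses. Here the tissue is already powder, so there is no architecture to lose. Extract it in the ordinary way, without crosslinking.

1. Treat the powder with acetone to remove lipid, keeping the ratio of liquid to tissue constant so that pools are comparable.
2. Extract with dilute NaOH for the same time in every tube, because differences in exposure can alter protein recovery.
3. Rinse to neutral pH and digest with DNase I, since leftover alkali would inactivate the enzyme.
4. Centrifuge at every change of liquid, because fine fragments are easily poured away.
5. Wash with water and dry the pellet, so that residual liquid does not dilute the hydrolysis reagent.
6. Hydrolyze and assay alongside blanks and hydroxyproline standards, which establish the background and linear range.
7. Divide the hydroxyproline recovered by the starting wet weight. Count each pool as one replicate, because its glands were measured together.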